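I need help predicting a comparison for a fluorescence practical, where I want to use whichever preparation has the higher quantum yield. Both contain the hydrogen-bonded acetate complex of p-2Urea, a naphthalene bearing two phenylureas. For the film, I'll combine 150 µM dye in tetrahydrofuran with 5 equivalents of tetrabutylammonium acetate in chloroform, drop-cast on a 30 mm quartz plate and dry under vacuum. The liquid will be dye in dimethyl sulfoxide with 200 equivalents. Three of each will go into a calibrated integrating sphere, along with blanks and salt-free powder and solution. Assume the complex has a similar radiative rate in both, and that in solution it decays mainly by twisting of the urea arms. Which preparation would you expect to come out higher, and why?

I would expect the film to have the higher quantum yield. The yield is the radiative rate divided by the sum of the radiative and nonradiative rates. In DMSO, the urea arms can twist and dissipate the excitation. The dried solid restricts that motion, so with a similar radiative rate, more of the excited molecules emit. Five equivalents should be enough to form the complex, because drying concentrates the partners and there is no DMSO competing for the urea NH groups.

You might wonder whether surplus salt flatters the film by spacing the dye molecules apart and reducing quenching or reabsorption. It may well help, but the extra photons really do leave the preparation you will use, and the sphere measures them against photons absorbed. Spacing only reduces losses caused by packing, and the dissolved molecules are already well separated. It would matter for explaining a gain over the salt-free powder, but it doesn't undermine your comparison of film and solution. Plan on using the film for the practical.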